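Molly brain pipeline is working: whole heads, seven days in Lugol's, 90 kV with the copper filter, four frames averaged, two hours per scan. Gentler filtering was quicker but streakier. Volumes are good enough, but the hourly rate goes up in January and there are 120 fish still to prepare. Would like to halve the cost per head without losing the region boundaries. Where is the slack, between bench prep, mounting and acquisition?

My best bet is bench prep. The streaks probably come from the iodine-loaded lenses, which harden the beam and force the heavy filtering. If the streaks radiate from them, I'd remove both before staining through small cuts at the corneal margin, leaving the eye cups in place, and trim the jaw and gills. Then I'd try 0.5 to 1 mm aluminium at about 70 kV, with shorter exposures and two frames. Staining may finish sooner too with daily changes.

Mounting comes next. Two or three trimmed heads per scan would at least halve the cost, provided they fit at the same voxel size. If heads must stay intact, I'd keep the copper and try two frames, accepting about 40% more noise.

I'd compare boundaries and volumes on three fish first, then fix one protocol, checking for an offset before pooling with earlier scans. Preloading tubes saves billed time too.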